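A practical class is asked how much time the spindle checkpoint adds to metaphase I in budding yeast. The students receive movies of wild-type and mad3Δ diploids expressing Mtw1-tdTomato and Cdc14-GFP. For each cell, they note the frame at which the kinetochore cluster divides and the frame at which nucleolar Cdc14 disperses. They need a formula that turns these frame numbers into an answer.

Let splitting occur at frame s and release at frame r, with d minutes between frames. Splitting opens metaphase I, so if release marks its close, the duration is D = (r − s) × d.

That condition fails in mad1Δ and mad2Δ, where release often precedes splitting and bulk Rec8 loss must supply the endpoint. These cells are wild type and mad3Δ, which both preserve the normal order, so Cdc14 serves well. Calculate D for every cell, then subtract the mutant mean from the wild-type mean to estimate the time added.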